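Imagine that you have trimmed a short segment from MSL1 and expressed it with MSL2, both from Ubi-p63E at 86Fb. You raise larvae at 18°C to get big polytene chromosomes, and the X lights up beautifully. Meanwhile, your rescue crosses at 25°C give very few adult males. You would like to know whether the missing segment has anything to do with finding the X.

Most people would declare targeting intact, but that assumes both sets of animals contain equal protein. Your cool larvae may contain more, enough to disguise poor binding. Yes, GAL4/UAS weakens in the cold, but Ubi-driven MSL1 and MSL2 can go up. That rests on one genotype at this site, so check yours. Blot matched male larvae from both temperatures beside twofold dilutions, correct for loading, and divide cold by warm. Above all, repeat the staining at 25°C beside a full-length control with equal copy number before you call that segment dispensable.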